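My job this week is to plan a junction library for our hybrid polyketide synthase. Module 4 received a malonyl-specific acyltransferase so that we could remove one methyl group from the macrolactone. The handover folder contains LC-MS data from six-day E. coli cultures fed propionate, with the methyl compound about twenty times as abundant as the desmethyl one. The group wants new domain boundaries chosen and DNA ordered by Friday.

Before ordering anything, I need evidence that the junctions are faulty. The desmethyl/methyl ratio is roughly the module's selectivity multiplied by the malonyl-CoA/methylmalonyl-CoA ratio. We boost methylmalonyl-CoA with propionate, while malonyl-CoA goes into fatty acids and dwindles in stationary phase. A sound hybrid could give exactly these data, and every library member would face the same shortage.

So I will first integrate Rhizobium trifolii matC and matB under lacUV5, letting the cells import malonate and ligate it to CoA. At OD600 0.6, I will cool the cultures to 18 °C, add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate, and incubate for six days. Both the old and new hosts will run with and without malonate.

Supply alone can move the ratio more than a hundredfold, though I cannot assume that for our domain. I want to see absolute desmethyl titre rise, dependent on both genes and feed. If desmethyl then dominates, we may not need the library. If little changes, I will confirm by LC-MS that malonyl-CoA increased, and only then consider new boundaries.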